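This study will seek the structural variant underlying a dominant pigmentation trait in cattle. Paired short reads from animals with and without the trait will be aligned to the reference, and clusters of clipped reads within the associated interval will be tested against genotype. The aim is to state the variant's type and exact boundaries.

Associated clusters will count as candidates, because at cattle KIT one segment missing from the reference can produce genotype-linked clipping at both its true position and a distant intact site. Every candidate will be spanned by long-range PCR in contrasting homozygotes and sequenced with long reads. Any recovered segment will be corrected with short reads and inserted into the reference. We will then remap the cohort and reinspect all sites, expecting clusters due to that segment to largely clear. Boundaries will be assigned only where spanning sequence shows a structural difference.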